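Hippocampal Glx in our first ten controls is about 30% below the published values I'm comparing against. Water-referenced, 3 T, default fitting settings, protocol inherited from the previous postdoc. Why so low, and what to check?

My best bet is a difference in quantification, which can easily produce 30%. Check NAA and creatine first: if they're equally low, suspect water scaling, and if only Glx is low, suspect fitting.

1. Match the paper's units and its tissue, CSF and relaxation corrections. Defaults may omit these, and LCModel assumes white matter water content.
2. Confirm that the basis set matches your sequence and echo time, then inspect the baseline and macromolecule fit, which can absorb Glx.
3. Check voxel placement and shim, as white matter lowers Glx and creatine linewidths above about 12 Hz make fits unreliable.

Try reprocessing two datasets with the paper's settings. If your protocol is HERMES, sum-spectrum Glx can read below short-TE PRESS. This varies by lab and region, so check with same-voxel PRESS, and prefer that for Glx. Otherwise, if an offset remains despite good fits, keep the protocol and compare against your own controls.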